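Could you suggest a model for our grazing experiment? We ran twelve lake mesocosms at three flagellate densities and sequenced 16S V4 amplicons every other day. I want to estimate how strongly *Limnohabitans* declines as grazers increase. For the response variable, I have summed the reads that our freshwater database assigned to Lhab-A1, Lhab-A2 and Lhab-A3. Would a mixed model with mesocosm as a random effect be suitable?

Probably, but rebuild the response first. Lhab-A2 appears to include *Polaromonas* relatives, so your slope could blend two genera's responses. Even curated alignments can misgroup such similar sequences.

Pool your variants with the tribes' references and near-full-length sequences of cultured strains from every neighbouring genus. Strip the gaps, realign everything in MAFFT, and build trees before and after trimming to V4. Sum only variants that have supported placements within *Limnohabitans* both times. Keep uncertain ones under their family and tribe, then fit your model with and without them to see whether the conclusion changes.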